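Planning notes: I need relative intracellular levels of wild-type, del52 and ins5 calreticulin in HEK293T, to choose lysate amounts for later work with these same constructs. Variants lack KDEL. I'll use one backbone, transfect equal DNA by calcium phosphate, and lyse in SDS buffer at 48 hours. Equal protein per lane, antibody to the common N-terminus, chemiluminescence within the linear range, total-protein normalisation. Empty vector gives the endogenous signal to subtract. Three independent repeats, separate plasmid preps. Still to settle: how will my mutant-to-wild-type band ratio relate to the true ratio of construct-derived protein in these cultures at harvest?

Without KDEL, del52 and ins5 can escape the ER and be secreted, so their bands may well be weaker than wild type. That would matter if I wanted total synthesis, including protein in the medium. I need the amount left in the cells, because that is what my later lysates will contain. Any secretion or faster degradation is therefore part of the difference I want to measure. The same goes for consistent differences in expression between these constructs, while separate preps and transfections will show how much of the variation is down to chance.

SDS should extract all three forms efficiently. The mutations alter the C-terminus, so the antibody sees the same N-terminal epitope on each denatured protein and should give similar signal per molecule. Linear detection and total-protein normalisation make the lanes comparable. The empty-vector lane lets me remove endogenous calreticulin wherever it overlaps the band being measured, with no subtraction needed for a mutant band that runs clear of it.

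I will calculate the corrected ratio within each repeat, then use the geometric mean and spread of the three. My mutant-to-wild-type band ratio should approximately equal the true intracellular ratio of construct-derived protein at 48 hours, within ordinary blotting error. I can scale lysate by its inverse, so a ratio of 0.25 calls for about four times as much mutant lysate prepared the same way.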